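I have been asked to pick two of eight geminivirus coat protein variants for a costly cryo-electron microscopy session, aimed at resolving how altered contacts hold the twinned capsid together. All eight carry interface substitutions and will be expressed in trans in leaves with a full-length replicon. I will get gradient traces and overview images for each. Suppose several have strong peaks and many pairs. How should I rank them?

I need to rank them by true geminates, or I could spend the session on particles lacking the interface I want. Begomovirus interface mutants made this way can show wild-type banding and plentiful paired shells with no geminates at all detectable. My eight could go either way. I'll compare coded negative-stain micrographs with an identically prepared wild type, crediting only pairs whose halves meet along a straight, full-width line. The session goes to the two variants in which those junctions are most frequent.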